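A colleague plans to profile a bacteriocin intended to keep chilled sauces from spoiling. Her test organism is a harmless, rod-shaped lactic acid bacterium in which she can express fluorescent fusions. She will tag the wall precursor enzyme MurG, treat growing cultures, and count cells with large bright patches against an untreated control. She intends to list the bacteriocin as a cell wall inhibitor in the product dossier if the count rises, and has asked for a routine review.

Counting MurG patches is a common shortcut, but a higher count can arise while wall synthesis continues. In *Bacillus subtilis*, the depolarizing ionophore valinomycin produces large foci, as do the lipid II binders vancomycin and nisin. Valinomycin also clusters the fluid membrane domains that MurG occupies, and my money is on the enzyme being swept along with them. She should anticipate similar trouble in her organism and check for it.

1. Find a dose that reduces growth by 50–70% without lysis. Treat exponential cultures and examine them at 10 and 30 minutes.
2. Include vancomycin, nisin and valinomycin, titrated for this species. Some lactic acid bacteria are naturally resistant to vancomycin, so confirm that each reference actually inhibits growth. For valinomycin, start with medium containing 300 mM KCl and include an untreated control in it.
3. Make GFP-MreB movement the main measurement. Overlay two images taken 30 seconds apart and see whether patches shift. Score only unclustered, membrane-bound signal, because ionophores can cluster or detach MreB. In *B. subtilis*, vancomycin and nisin stop movement and valinomycin does not. She needs that contrast in her own cells before interpreting the bacteriocin.
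4. Assess depolarization with both GFP-MinD and DiSC3(5), starting with 1 µM dye in 1% DMSO and verifying both on the references. MinD alone also responds to some non-depolarizing drugs. A bacteriocin can both depolarize and block wall synthesis, as nisin does.
5. As a first stab at getting more from MurG, record whether small foci remain, disappear or give way to cytosolic signal. Blind-score the three references, adding CCCP to see whether another depolarizer resembles valinomycin. Use this score as support only if the reference patterns separate.

I recommend revising the plan so that the dossier claims wall inhibition only if the controls behave and the bacteriocin stops MreB.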